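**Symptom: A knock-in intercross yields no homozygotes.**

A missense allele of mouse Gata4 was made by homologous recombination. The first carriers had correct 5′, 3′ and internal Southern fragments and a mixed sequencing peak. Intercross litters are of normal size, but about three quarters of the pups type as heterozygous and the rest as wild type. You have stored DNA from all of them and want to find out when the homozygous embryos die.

**Possible cause:** The homozygotes may be alive and mistyped. Targeting can duplicate a stretch longer than the diagnostic fragments, leaving normal and mutant copies in tandem. All band sizes remain correct, and even homozygotes show both bases.

**Test:** Measure dosage before dissecting embryos. Run quantitative or digital PCR on the stored DNA for a sequence beside the mutation that both versions share, along with a reference locus. Divide each pup's target/reference ratio by the wild-type ratio and multiply by two. Clean replacement gives two copies in every pup. Duplication gives three in heterozygotes and four in homozygotes. Sanger peak heights cannot count copies reliably.

Alternatively, cross to a null lacking the assayed region. Normal sequence in knock-in/null material must come from the targeted chromosome.

**Action:** If there are extra copies, sequence a four-copy animal's genome to map the duplication and identify other genes within it. Check whether the allele makes normal as well as mutant protein before interpreting phenotypes. If all carriers have two copies, replacement is supported, and you can investigate lethality.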